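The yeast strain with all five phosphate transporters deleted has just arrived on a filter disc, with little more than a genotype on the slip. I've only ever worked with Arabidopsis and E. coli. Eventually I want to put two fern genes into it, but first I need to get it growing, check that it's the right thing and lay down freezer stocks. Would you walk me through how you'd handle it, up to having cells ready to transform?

Start it on galactose, not ordinary YPD. Losing all five transporters is essentially lethal on ordinary media, so these strains normally survive on a galactose-driven copy of PHO84, which glucose switches off. Look for GAL-PHO84 on the slip, and ask the sender which markers are free. If it has no rescue copy, use synthetic glucose medium with 1 mM filter-sterilized glycerol-3-phosphate, an organic phosphorus source it can still use.

1. Make YPGal (1% yeast extract, 2% peptone, 2% galactose, plus 2% agar for plates). Filter-sterilize the galactose and add it after autoclaving. Add 40 mg/L adenine if the strain is ade2.

2. Lay the disc on a plate with sterile forceps, wet it with 50 µL of medium and streak outwards. Allow three to five days at 30°C. If nothing appears, try the disc in liquid YPGal.

3. Restreak three or four typical colonies on synthetic galactose medium selecting for the rescue plasmid. Under the microscope, you should see budding ovals about 5 µm across.

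4. Freeze these straight away, since passaging invites suppressors. Mix 0.7 mL of fresh culture with 0.3 mL of sterile 50% glycerol and store several vials at -80°C. Revive by scraping, without thawing.

5. Spot washed tenfold dilutions on synthetic galactose and glucose plates, alongside a wild type if possible. Expect growth only on galactose, although stored phosphate allows a faint haze on glucose. Discard clones that grow well on both.

6. Check markers on galactose dropout plates, especially that it cannot grow without the nutrients your vectors will select for. Confirm each deletion by junction PCR, remembering that internal PHO84 primers will amplify the rescue copy.

7. Dilute an overnight culture of a verified clone to OD600 0.2 in 50 mL of YPGal, and shake at 30°C and 200 rpm to 0.6 to 0.8, which may take all day. Wash in water and use fresh for lithium acetate/PEG transformation.

Clone the fern genes behind a constitutive promoter such as ADH1 and select transformants on galactose. You can then test them on glucose, against empty vector and a PHO84 positive control. Run those test plates with and without 1 mM glycerol-3-phosphate, since the basal growth it supports may let a weak transporter show an advantage over the vector.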